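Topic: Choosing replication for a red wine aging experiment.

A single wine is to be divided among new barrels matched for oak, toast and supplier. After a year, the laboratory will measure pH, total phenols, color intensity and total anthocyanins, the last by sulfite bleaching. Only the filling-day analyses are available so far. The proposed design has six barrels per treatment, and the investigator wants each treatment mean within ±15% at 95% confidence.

Likely trouble: Six barrels may pin anthocyanins down only to about ±40%. Their between-barrel coefficient of variation (CV) by this assay can be 30–50% after a year, even when phenols and color sit near 3%. Polymerization brings scaled sulfite-resistant color close to total pigment color, so the difference between them becomes unstable. Neither a common supplier nor repeated assays will cure this.

Remedy: Obtain a separate CV for every essential measure, ideally from similar wine already a year in barrel. Put the largest into n = (t × CV/d)², where d is the desired percentage half-width and t has n − 1 degrees of freedom. Iterate and round up. With CV = 37 and d = 15, each treatment needs 26 barrels.

Before enlarging the order or dropping anthocyanins, try HPLC or pH-differential measurements on those same samples. CVs of 3–10% are possible and would require five barrels or fewer. The reason is unknown, and all these ranges rest on few wines. If the count stays unaffordable, accept wider intervals or make color intensity primary, provided it answers your question.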